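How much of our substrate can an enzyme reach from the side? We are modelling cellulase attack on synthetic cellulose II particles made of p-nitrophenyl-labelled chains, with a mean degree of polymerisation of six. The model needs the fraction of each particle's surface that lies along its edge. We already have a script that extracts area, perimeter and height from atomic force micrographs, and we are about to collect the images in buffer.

A flat particle with face area A, perimeter P and thickness h has edge area Ph and total area 2A + Ph. Its edge fraction is therefore

f = Ph / (2A + Ph).

For thin sheets, f ≈ hP/(2A), so any error in P/A passes straight into the model.

Chain length sets h at about 3 nm plus the label, but says nothing about P/A. That ratio comes from the outline, which depends on the support. Graphite produces soft, circular features with tracking artefacts, yet their height looks reasonable. Obtain all three inputs on mica, where rigid sheets can be traced.

Dry 60 µL of 4 mg/mL aqueous suspension on 1 cm² of fresh mica for 16 hours. Rinse with water, rehydrate in 50 mM sodium acetate (pH 5.0), and use low-force tapping. Calculate f for each isolated sheet with matching trace and retrace.

This f describes mica-bound, dried and rehydrated sheets, which may differ from suspended ones. The support evidence is sparse, and drying effects are unknown, so test never-dried specimens before extending it to suspensions.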